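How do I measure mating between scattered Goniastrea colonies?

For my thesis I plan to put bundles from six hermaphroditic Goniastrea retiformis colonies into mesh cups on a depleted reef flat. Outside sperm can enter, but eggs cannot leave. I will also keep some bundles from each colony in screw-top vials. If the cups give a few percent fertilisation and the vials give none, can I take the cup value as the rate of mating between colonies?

No, you need larval genotypes for that. In Platygyra daedalea spawning sparsely, bundles in mesh can fertilise themselves even though sealed controls contain no embryos. When only a percent or two of eggs develop, that can be the whole signal. Whether Goniastrea does the same is not established, but a hermaphrodite with such low fertilisation calls for checking parentage.

1. Keep the six colonies' eggs separate. Sample tissue from each, and from every gravid colony nearby. Keep your individual vials too, as they may help.
2. Score cups and vials at three and six hours after spawning. The later count can catch selfing that was barely visible earlier, though a vial that stays blank does not exclude it.
3. Pick out embryos at roughly the four-cell stage, late ones included, and rear them for at least 36 hours.
4. Genotype larvae and adults. About 650 filtered SNPs suffice in Platygyra.
5. Assign paternity in CERVUS (95% confidence) and COLONY. Crucially, permit selfing and enter the mother as a candidate father. Selfed larvae have only maternal alleles and reduced heterozygosity. Sperm-triggered parthenogenesis can look similar, but it isn't outcrossing either.
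6. Multiply total fertilisation by the outcrossed fraction of genotyped larvae. Report how many larvae and mothers you used, since you only see survivors that sequenced successfully.

As you are working with a different species, also hold spare bundles from every donor in mesh, each in its own tub of sperm-free seawater. Confirm viability with a deliberate cross, and score about 500 eggs per donor at six hours. Embryos in isolation, or a failed cross, mean you need field genotypes. If only the cross develops, selfing is unlikely to explain fertilisation well above a few percent, but that would not clear values as low as yours.

So budget for genotyping. Failing that, give the cup value as an upper bound and say it could all be selfing.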